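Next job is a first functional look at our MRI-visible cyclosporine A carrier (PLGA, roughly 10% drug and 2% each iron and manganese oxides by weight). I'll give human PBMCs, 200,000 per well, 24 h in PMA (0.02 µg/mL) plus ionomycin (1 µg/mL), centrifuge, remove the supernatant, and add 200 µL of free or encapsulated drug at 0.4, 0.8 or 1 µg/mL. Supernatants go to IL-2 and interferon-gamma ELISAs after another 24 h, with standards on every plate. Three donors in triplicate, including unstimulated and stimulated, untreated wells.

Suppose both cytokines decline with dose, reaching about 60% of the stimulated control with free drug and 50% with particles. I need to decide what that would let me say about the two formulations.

If I ended up wrong despite good standards and controls, what would I have missed? Cell death comes to mind, since an ELISA can't distinguish fewer cells from quieter ones. I would need to lose roughly 40 to 50% of the secreting cells early in treatment. Yet my top dose is only 0.83 µM cyclosporine, carried in about 10 µg/mL of particles with 0.2 µg/mL of each oxide. That means a few micromolar of each metal even if everything dissolved. These exposures are well below those I would expect to kill PBMCs on that scale, and death from stimulation or centrifugation is shared by the untreated control. Toxicity is an unlikely explanation.

Could the timing mislead me? The cells have been activated for a day before seeing drug, so existing transcripts and residual supernatant will contribute cytokine that cyclosporine cannot prevent. Removing the medium clears most accumulated cytokine, however, and without washing some stimulus remains to sustain transcription. This background would help explain partial inhibition at fairly high doses and could compress differences between formulations, but it wouldn't create a dose-dependent decline.

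I could therefore say that both formulations suppress IL-2 and interferon-gamma output from preactivated PBMCs, and that the encapsulated drug appears to retain activity broadly comparable to free drug. I wouldn't claim superiority from 50% versus 60% with three donors and such a narrow dose range. A potency comparison would need a wider titration, with drug-free particles and a viability stain added then, but this would be an encouraging first functional result.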